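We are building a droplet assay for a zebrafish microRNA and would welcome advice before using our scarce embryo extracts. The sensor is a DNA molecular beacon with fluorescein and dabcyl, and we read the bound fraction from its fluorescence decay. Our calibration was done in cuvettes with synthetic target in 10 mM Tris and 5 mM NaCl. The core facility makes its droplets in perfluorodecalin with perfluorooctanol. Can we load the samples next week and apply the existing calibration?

Recalibrate at 150 mM NaCl before you spend any extract. With so little salt, droplets in that oil can alter a hairpin's decay, and you would read the alteration as a different amount of microRNA. Finding no salt effect in a cuvette would not clear your buffer, because the problem appears to involve the droplet interface.

Prepare 25 mM Tris at pH 7.5 with 150 mM NaCl and 0.2 mM MgCl2, and try 1 µM beacon for validation. Bring the extracts into this buffer too, since RNA added in water would pull the salt back down.

Next, measure free beacon and beacon saturated with synthetic target, both in droplets and in a cuvette. Compare each lifetime and amplitude, and make sure that equilibrated droplets read alike at several channel positions. The suggested concentration is not established for your beacon or for a DNA–RNA hybrid, so let agreement decide. If necessary, step the salt upward in both formats, and turn to a better-passivating surfactant if that fails.

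Once they agree, fix the two references with amplitudes summing to one. Fit F = (1−α)F_free + αF_bound, convolved with the instrument response, and report α as the bound fraction.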